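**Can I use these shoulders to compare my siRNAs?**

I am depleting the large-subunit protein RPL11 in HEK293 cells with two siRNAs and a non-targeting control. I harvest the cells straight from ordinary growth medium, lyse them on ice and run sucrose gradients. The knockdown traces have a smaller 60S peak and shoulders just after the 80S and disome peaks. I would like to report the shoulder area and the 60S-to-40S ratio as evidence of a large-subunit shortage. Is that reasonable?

**Best answer:** Yes, that is the standard reading. The shoulders are halfmers, which are mRNAs carrying an extra 40S subunit alongside complete ribosomes.

Halfmers cause trouble when people challenge cells with anisomycin and treat the shoulders as a measure of ZNF598-dependent splitting. That drug produces them even in ZNF598 knockouts, so such experiments are scored by the shift from polysomes into 60S and 80S. Your cells came straight from growth medium, with no collision-inducing challenge, and your question concerns subunit supply. When 60S is scarce, a 40S waits longer at the start codon for a partner, which is just what you want to detect.

Go ahead as planned. Load equal amounts of lysate by absorbance, subtract a blank gradient, and integrate the free 40S peak, the free 60S peak and the shoulders using consistent boundaries. Report the 60S-to-40S ratio and the halfmer area as a fraction of total ribosomal absorbance. Compare each siRNA with the non-targeting control across independent transfections, and confirm that both deplete RPL11.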